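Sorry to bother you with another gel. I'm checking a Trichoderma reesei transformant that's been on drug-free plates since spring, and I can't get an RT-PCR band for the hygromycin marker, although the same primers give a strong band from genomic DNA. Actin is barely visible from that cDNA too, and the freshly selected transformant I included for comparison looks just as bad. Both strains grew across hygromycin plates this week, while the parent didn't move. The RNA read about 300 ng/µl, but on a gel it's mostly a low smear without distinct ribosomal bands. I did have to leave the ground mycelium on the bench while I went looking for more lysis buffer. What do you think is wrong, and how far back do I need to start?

Your RNA is degraded, most likely because the ground mycelium thawed on the bench and released its RNases. That explains the smear and the poor actin in both strains, and fragments still absorb at 260 nm, so the concentration looks fine. Growth on hygromycin shows that the marker is working. You only need to go back to fresh mycelium, or any that has stayed frozen.

Harvest a young culture at about 24 hours, blot it dry and grind it in liquid nitrogen. Have tubes of TRIzol or your guanidine buffer ready beforehand, then tip in the powder while it is still frozen and vortex immediately. Use about 50 to 100 mg per ml of TRIzol, and keep spare mycelium at −80 °C.

Check for two sharp ribosomal bands before making cDNA. If it smears again, run a known good RNA alongside. If that also smears, clean the tank and replace the running buffer and loading dye. Otherwise, replace your water and extraction reagents.

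Once the RNA looks good, treat it with DNase and reverse transcribe about 1 µg. Include the parent and a no-RT control, since your primers also amplify genomic DNA. If you only wanted to know whether the strain is still resistant, your plates have answered that and you can skip the repeat.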